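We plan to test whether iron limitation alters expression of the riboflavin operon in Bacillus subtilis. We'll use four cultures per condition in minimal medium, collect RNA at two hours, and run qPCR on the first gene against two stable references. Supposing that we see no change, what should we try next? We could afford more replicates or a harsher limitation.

Both options would keep you looking at one position in a multigene message. Different positions can respond differently, possibly through internal promoters, early termination or unequal decay, and extra precision at one reveals nothing about the others.

Your first gene could sit still while later ones move, leading you to dismiss a real response. Biosynthetic neighbors can part ways in nitrogen-starved cyanobacteria, though for your treatment that is only a possibility to test.

Read a null as applying to the gene you measured, however firmly it is linked to the rest. Go first to your leftover cDNA and assay every other gene in the operon separately. Then follow limited and control cultures through onset and iron repletion, measuring all the genes, growth and riboflavin per cell together. Write "no effect on the operon" only if each gene's confidence interval excludes a change large enough to matter.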